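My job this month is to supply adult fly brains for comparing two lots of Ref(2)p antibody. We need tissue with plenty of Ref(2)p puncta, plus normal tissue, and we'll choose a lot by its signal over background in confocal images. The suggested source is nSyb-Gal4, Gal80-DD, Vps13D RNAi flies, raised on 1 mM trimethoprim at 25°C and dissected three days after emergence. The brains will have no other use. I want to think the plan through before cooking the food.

Gal80-DD stabilized by trimethoprim only partly holds back nSyb-Gal4 at 25°C. With Vps13D RNAi, that is enough repression to get the animals past pupal lethality, but their neurons are damaged during development. If I were claiming that a defect began in adulthood, I would have to rear them on the drug at 18°C.

These brains are only test material for antibodies, though. A punctum that formed in a pupa serves as well as one that formed yesterday, and the choice of lot doesn't depend on when knockdown started. I need living adults with affected neurons, and the suggested conditions provide them. Cooling would roughly double my wait without improving the comparison.

So I'll keep the plan.

1. I'll make food with 1 mM trimethoprim and set up the Vps13D cross at 25°C, with a control RNAi cross beside it for normal tissue.

2. From about the tenth day, I'll collect adults daily and transfer them to plain food at the same temperature. The knockdown flies will be poor climbers, so I'll lay their vials on their sides.

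3. I'll dissect on day 3. These adults last only about a week, so any extra material should come from staggered crosses.

4. I'll fix all the brains in the same way, then divide each genotype between the two lots. A few will get no primary antibody, to show the background from the secondary.

5. I'll run the same dilution series for both lots and image the same brain region with identical settings.

6. I'll measure punctum intensity over nearby background in each brain, and order the lot that gives the stronger contrast in knockdown tissue while keeping the controls clean.

The crosses can go into the 25°C incubator as soon as the food has set.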